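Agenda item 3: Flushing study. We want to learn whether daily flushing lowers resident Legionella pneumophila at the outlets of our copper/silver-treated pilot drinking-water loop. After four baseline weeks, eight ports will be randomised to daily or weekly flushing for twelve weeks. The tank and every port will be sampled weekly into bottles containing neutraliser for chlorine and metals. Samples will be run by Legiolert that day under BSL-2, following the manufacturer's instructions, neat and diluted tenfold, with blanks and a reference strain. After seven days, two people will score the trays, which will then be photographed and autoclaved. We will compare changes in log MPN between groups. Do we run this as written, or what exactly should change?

Start with the water standing in a port. It holds cells from the tank and cells shed by the local biofilm. Sampling the tank tracks the shared supply, while the baseline weeks and randomisation deal with ports that naturally differ. Ordinary first-draw sampling before a scheduled flush captures what each regime leaves at the outlet. Four ports per group will reveal only a fairly large effect, which is reasonable for a pilot loop.

In the bottle, copper, silver and chlorine could keep killing cells, but the neutraliser and same-day processing cover that. Some injured cells will not grow, so the result describes culturable organisms, which is still a useful outcome. The tenfold dilution helps when a neat tray is completely positive.

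Next, the sample spends seven days in the tray, along with every other organism from that port. A well counts as positive if it turns brown or cloudy. The medium is selective, but some other water bacteria can produce those signs. Usually that is a small error. Here, however, you repeatedly sample one community selected by metal treatment, so a single tolerant, cross-reacting resident could affect many trays. Flushing could change its numbers too, creating or hiding an apparent effect on Legionella.

Would the controls notice? Blanks show that the materials are clean, and the reference strain shows that Legionella can grow. Two readers and a photograph establish what a well looked like. None identifies what grew, and autoclaving destroys the chance to find out.

Make one change: confirm positive wells before autoclaving. From baseline onwards, subculture a selection covering every port, the tank and each well appearance onto BCYE with and without cysteine, and identify cysteine-dependent isolates by L. pneumophila PCR. Compare groups using counts corrected for confirmation. False positives are an unproven risk here, but I am confident the written plan could not detect them.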